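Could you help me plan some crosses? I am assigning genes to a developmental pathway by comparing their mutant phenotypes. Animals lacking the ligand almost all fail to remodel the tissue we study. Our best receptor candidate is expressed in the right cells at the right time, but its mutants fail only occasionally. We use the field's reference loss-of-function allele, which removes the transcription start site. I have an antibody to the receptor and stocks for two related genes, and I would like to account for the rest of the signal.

Your candidate may carry all of it. Losing a transcription start site can leave some protein production, which would hide much of the gene's role.

1. Use your antibody to blot the tissue during remodelling, with wild type and any confirmed null as controls.
2. Unless absence is convincing, remove the coding sequence and confirm protein loss.
3. Compare penetrance and severity across the new allele, reference allele, ligand null and wild type.
4. If the new allele matches ligand loss, the gap is explained. If it is milder, cross it to your other stocks.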